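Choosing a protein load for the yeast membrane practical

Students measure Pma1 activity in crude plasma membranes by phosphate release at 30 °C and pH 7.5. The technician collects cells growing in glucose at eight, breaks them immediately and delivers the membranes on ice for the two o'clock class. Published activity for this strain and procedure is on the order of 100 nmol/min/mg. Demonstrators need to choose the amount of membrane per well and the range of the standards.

Published rates overpredict the signal when cells have been starved or membranes stored frozen, and the two together can leave Pma1 undetectable. Here, growing cells are broken at once and their membranes are used that afternoon. Plan directly from the published figure.

1. Multiply specific activity by milligrams of protein and minutes to predict the yield. At 100 nmol/min/mg, 0.010 mg incubated for 60 minutes releases about 60 nmol, so 10 µg per well is ample.
2. Prepare standards spanning 0–100 nmol phosphate. This puts the expected yield near the middle and leaves room for other ATPases in the preparation.
3. Include blanks containing ATP without membranes, because ATP stocks carry some free phosphate.
4. Run the assay and its usual inhibitor controls in triplicate, so that students can assign the activity and estimate their pipetting error.
5. Have one group stop additional reactions at 20 and 40 minutes, since an endpoint gives a valid rate only while phosphate accumulates linearly.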